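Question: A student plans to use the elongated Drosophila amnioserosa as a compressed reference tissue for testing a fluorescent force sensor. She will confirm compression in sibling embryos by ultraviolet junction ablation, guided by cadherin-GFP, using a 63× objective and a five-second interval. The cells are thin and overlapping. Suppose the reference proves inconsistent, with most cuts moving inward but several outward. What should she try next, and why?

Model answer: Her method selects sites in one plane but causes damage in three dimensions. In any such method, sites that look equivalent can differ in what lies underneath, so variable results may arise from the measurement itself.

In the amnioserosa, a nucleus often extends past its cell's apical outline and lies below a junction. Hitting it is associated with outward movement that mimics tension. This is an observed correlation whose cause is unknown. Averaging more cuts would continue to understate compression, while accepting them at face value could make her abandon a useful reference or distrust a sound sensor.

She should record the outward cases as unexplained, and repeat with nuclei labelled in a second colour, such as histone-RFP. Using a stack taken just before each shot, she should cut one set of junctions above nuclei and another set clear of all nuclei by a margin determined from pilot damage. She should then reimage, score hits blind to direction, and cross-tabulate the results. If nuclear hits account for the inconsistency, spared cuts should move inward, and she should use only such sites for her reference. Local tension becomes a candidate only if outward movement survives that test.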